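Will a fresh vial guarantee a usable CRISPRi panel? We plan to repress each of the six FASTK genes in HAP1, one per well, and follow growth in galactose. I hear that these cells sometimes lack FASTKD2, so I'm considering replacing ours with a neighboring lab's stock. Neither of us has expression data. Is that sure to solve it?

Test whichever stock you'll use for all six members by RT-PCR and immunoblot, beside expressing cells such as 143B for FASTKD2. No, swapping vials isn't sure to work, because results differ between laboratories and your neighbor's HAP1 could lack it too.

In a stock without FASTKD2, repressing that gene removes nothing, while repressing a relative leaves the cells short of two members. If it's absent, an expressing stock or line is the first thing to try. Choose on your own measurements, then blot the family again after repression in case the relatives shift.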